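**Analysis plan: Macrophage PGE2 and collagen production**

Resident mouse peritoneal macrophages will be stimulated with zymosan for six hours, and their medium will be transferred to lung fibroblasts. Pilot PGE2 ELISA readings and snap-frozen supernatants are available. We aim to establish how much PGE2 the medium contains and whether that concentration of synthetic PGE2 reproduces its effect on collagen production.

A dose copied from the ELISA could be too high, probably because the antibody also recognizes other cyclooxygenase products. We will therefore dose from liquid chromatography with tandem mass spectrometry, adding a known amount of PGE2-d4 before extraction and confirming separation from PGD2. Calibrated PGE2/PGE2-d4 area ratios will give nanograms, which we will divide by sample volume. Because findings vary between laboratories, we will check the discrepancy in paired aliquots. Unless the two methods agree, ELISA will serve only as a relative measure of prostaglandin output.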